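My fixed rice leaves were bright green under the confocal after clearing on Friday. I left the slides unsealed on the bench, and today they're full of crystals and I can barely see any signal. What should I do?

Soak the leaves back into fresh clearing solution, as there's a good chance they're recoverable. Assuming you mounted in ClearSee or a similar urea mixture, the water has evaporated and the solutes have crystallised. Crystals scatter light badly enough to hide fluorescence that's still there.

Don't prise off the coverslips, because the crystals will tear the tissue. Lay each slide in a dish of clearing solution until the coverslip slides away, then move the pieces with a soft brush into a few millilitres of fresh solution. Rock them gently overnight at room temperature in the dark, with one or two changes. If crystals persist, give them 10 to 20 minutes in water or PBS and return them to clearing solution for a day. Don't heat them or use alcohol.

Remount one piece and image it with Friday's settings, comparing it with Friday's images and, if you have one, a piece that stayed in its tube. If it's still cloudy under transmitted light, it needs another day or two of soaking. If it's transparent but dim, while the spare piece is bright, drying or days of room light have probably damaged the fluorescent protein, and more soaking won't bring that back. Before trusting any faint green signal at higher gain, check that it's in the expected cells and absent from a non-transgenic leaf, since dried tissue can autofluoresce.

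Recovered pieces should be fine for seeing where the signal is, but I wouldn't use them for intensities or cell dimensions. If you need those, or the signal doesn't return, use spare cleared pieces or fix new ones. With no spares, I'd start a batch today, since clearing is the slow part.

Next time, mount inside a ring of vacuum grease or a sealed adhesive spacer. For anything longer than overnight, put the pieces back in their tubes, wrapped in foil at room temperature, where they'll keep for weeks.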